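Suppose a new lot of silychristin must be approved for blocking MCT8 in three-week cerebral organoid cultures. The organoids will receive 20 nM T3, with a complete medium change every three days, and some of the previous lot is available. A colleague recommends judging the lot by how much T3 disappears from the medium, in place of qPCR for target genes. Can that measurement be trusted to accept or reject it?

Consider first what qPCR would deliver. Three weeks of active silychristin leaves T3-responsive transcripts higher than T3 alone, so a specification demanding a decrease rejects good material. Accepting an increase would not identify the compound, since iopanoic acid also produces one.

Now follow the hormone. Each complete change resets its concentration to C₀. By the next change, an organoid-free well has drifted to B through processes such as adsorption, while a culture has fallen to C through those processes plus uptake and metabolism. Dividing C/C₀ by B/C₀ corrects for the background, giving the loss due to tissue:

L = 1 − C/B.

Silychristin dependably reduces L under these conditions, across cell lines and developmental stages. The size of the reduction varies, so the comparison must stay within a line. Dying tissue also reduces L, so viability is part of the test.

1. Place six to ten matched organoids in 4 mL per well, using the same number throughout. Assign replicate wells to vehicle, each silychristin lot at 100 µM, and iopanoic acid at 30 µM. Prepare organoid-free wells too.
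2. After 24 hours of pretreatment, add 20 nM T3 and maintain the treatments for three weeks.
3. Collect medium 72 hours after the last change, and assess viability.
4. Measure T3 by ELISA or LC-MS/MS. Expect L around 0.8 with vehicle and lower with either inhibitor.
5. Since L responds to both inhibitors, examine the products as well. Deiodination converts T3 to 3,3′-T2 and onward to 3′-T1. Measure these by LC-MS/MS and calculate S = T2/(T2 + T1). Expect about 0.4 with vehicle or silychristin and above 0.9 with iopanoic acid.

Inferring an unfamiliar compound's mechanism from S would be tentative, but here you are matching a known compound to its known behavior. Approve the lot if the cultures stay healthy, L falls about as far as with the previous lot, and S remains near the vehicle value.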